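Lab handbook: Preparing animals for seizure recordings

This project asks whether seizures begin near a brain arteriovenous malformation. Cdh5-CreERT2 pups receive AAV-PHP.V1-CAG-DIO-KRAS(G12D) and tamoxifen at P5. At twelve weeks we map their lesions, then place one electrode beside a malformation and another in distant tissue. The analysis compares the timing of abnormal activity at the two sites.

1. Set the dose by lesion count, using mean ≈ genome copies (GC)/(1.6×10⁷). About 3×10⁷ GC gives roughly two, leaving unaffected tissue for the distant electrode.

2. Do not settle for 1×10⁹ GC because it looks small beside gene-delivery doses. It gives nearly 60 lesions, so mice may die before surgery and both electrodes may sit near malformations.

3. Test each lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, because the formula is only loosely established. Keep the dose that gives well-separated lesions and survival through recording.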